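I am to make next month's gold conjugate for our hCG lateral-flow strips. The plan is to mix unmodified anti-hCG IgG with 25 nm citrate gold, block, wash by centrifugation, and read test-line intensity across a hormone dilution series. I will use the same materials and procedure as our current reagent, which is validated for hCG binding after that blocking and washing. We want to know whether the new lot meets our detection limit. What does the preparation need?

Plain adsorption would worry me in a new conjugate backfilled with excess PEG-thiol, because the antibody can be undetectable after washing. Results differ between labs, so I would test those finished particles on antigen and, unless they passed, use a sulfur-terminated PEG linker, which retains about half the input.

Our reagent, though, is already validated after the very blocking and washing I will use. That is the check that matters, and a linker would solve no problem here. I will adsorb as usual, block, wash, and run the hCG dilution series.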